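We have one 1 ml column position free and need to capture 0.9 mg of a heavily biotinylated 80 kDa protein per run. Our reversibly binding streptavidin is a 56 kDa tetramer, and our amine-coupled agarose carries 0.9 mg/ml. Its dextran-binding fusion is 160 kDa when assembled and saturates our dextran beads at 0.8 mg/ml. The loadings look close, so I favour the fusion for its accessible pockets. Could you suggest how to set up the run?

Use the amine-coupled agarose, which should hold about twice as much of your protein. Better access to the fusion's pockets is unlikely to make up for having roughly a third as many tetramers.

1. Start from your constraint. With a single fixed bed, you need the most target per millilitre. The fusion's one-step preparation from crude extract saves time but does not solve that problem.

2. Count the ligands, which is the decisive step. Density in nmol/ml is 1,000 × mg/ml ÷ assembled kDa. Using settled resin volumes, that gives about 16 for the agarose and 5 for the dextran. The loadings looked close because most of the fusion's mass is anchor and linker.

3. Estimate capacity as density × usable sites × efficiency × target kDa ÷ 1,000. Assume two usable sites, since a bulky protein probably blocks the neighbouring pocket. At an efficiency of 0.5, the agarose gives 16 × 2 × 0.5 × 80 ÷ 1,000, or about 1.3 mg/ml. At 0.75, the fusion gives 5 × 2 × 0.75 × 80 ÷ 1,000, or 0.6 mg/ml.

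4. Allow for how the resin would be run. Half saturating the dextran so that detached fusion can rebind would lower its capacity to about 0.3 mg/ml.

5. Multiply by your 1 ml bed and take 80%. The working load is about 1.0 mg on agarose and just under 0.5 mg on saturated dextran. Your sample fits only the former.

6. Verify this by applying about 2 mg to the agarose, allowing 30 minutes of contact, and subtracting flow-through and wash protein from the input. Assay the eluate too, because bound protein is not always recovered.

The efficiencies are starting estimates supported by little data, and your margin is modest. Set the final load from your own measurement, and repeat it if you shorten the contact time or change the target or its degree of biotinylation.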